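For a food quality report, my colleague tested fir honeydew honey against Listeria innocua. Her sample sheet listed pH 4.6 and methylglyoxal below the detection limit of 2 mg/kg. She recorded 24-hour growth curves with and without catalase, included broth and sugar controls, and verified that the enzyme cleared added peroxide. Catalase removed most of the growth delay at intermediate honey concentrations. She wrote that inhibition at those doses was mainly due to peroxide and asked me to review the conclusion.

Her conclusion stands. The question to ask of a catalase experiment on honey is whether the sample contains substantial methylglyoxal. When it does, as in manuka, the enzyme may relieve some methylglyoxal inhibition, and that relief gets counted as peroxide unless matched controls are run. Her sample has none detectable, so there is no reason to add those controls or adjust her figures.

The usual calculation applies. She should take the time at which each culture reaches 10% of the untreated maximum optical density, after blank correction. Subtracting the corresponding broth time, with or without catalase as appropriate, gives the delay. The delay lost on adding catalase, divided by the delay in honey alone, gives the peroxide share at that dose.

She should report replicate variation and list any wells that never reached the threshold as over 24 hours, without subtracting them. Where growth is all or nothing, she can compare minimum inhibitory concentrations. Whatever inhibition survives catalase should be called non-peroxide activity, with her sugar controls showing how much is attributable to sugar.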